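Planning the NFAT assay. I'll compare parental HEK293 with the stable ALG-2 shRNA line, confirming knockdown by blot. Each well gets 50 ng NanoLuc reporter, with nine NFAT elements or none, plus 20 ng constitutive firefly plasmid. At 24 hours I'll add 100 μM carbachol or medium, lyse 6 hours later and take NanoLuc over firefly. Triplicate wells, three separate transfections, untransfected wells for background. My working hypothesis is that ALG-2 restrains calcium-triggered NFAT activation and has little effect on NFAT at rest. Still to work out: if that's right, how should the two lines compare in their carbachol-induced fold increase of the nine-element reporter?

Carbachol raises calcium through endogenous muscarinic receptors, activating calcineurin and sending NFAT into the nucleus to drive NanoLuc. Firefly corrects for transfection, and fold induction compares each line with its own resting level.

Could knockdown alter luciferase mRNA processing or stability instead? A general change in output would affect stimulated and resting wells alike, largely cancelling in the fold. It would need to depend on carbachol to mimic NFAT activation, and the element-free reporter would reveal that.

If the hypothesis holds, the knockdown line should show a larger fold increase than parental cells, with similar resting ratios and a higher stimulated ratio. The element-free reporter should stay near onefold in both.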